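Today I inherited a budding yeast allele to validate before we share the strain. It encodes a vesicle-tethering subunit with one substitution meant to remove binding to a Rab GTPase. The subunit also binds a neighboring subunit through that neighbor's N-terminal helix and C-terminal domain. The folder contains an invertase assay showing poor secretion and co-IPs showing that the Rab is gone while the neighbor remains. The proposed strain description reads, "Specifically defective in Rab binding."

The word I have to justify is "specifically." The neighbor in these blots has both of its binding regions, so it might stay attached through its helix after losing the C-terminal contact, or the reverse. A tether joined at only one point could precipitate well and still work badly.

My main job is to make each contact hold unaided. I will tag the intact neighbor, a version without the helix and a version without the C-terminal domain, keeping the untagged gene present so that the cells stay healthy. Then I will precipitate wild-type and mutant subunit and blot for each tagged version, checking the inputs. I will use the same subunit constructs as in the secretion assay, because trimming them might change what the substitution does.

If wild type fails to recover a deletion, that pair tells me nothing about the mutant. If both subunits recover both deletions, I can keep the description for the interactions tested. If the mutant alone misses one, I will record two binding defects, either or both of which may impair secretion.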